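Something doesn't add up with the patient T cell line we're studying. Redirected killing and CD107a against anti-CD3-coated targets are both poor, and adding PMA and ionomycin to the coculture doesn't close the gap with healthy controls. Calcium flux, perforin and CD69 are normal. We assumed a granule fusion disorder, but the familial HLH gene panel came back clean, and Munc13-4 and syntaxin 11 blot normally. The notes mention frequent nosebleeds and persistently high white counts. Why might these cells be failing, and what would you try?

My best bet is leukocyte adhesion deficiency type III, caused by loss of kindlin-3 (FERMT3). Without it, LFA-1 cannot activate properly, so T cells signal normally but grip targets poorly. PMA and ionomycin bypass TCR signalling but not the contact that strong degranulation needs, so this can mimic a fusion defect. That contact requirement varies between systems, so check it in your healthy controls by blocking LFA-1 in the coculture with drugs. Failed integrin activation in platelets and neutrophils would also explain the nosebleeds and high counts.

I would try the following alongside healthy controls:

- Measure CD107a after PMA and ionomycin without targets. Normal degranulation would argue against a fusion defect, provided controls respond clearly above background.
- Count conjugates by flow with differently labelled T cells and targets. Fewer pairs would indicate failed contact.
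- Stain for CD18 and CD11a. Expression is preserved in LAD-III but usually low in LAD-I, the main alternative, which would not explain the bleeding.
- Test ICAM-1 adhesion or mAb24 binding after anti-CD3 or PMA, which should be poor. Include 1 mM manganese, which activates integrins from outside and may partly restore binding.
- Blot for kindlin-3 and sequence FERMT3, which HLH panels generally omit. Rescue with wild-type kindlin-3 would establish causality.

If FERMT3 is normal, move to exome or genome sequencing, including RASGRP2 and actin regulators. RASGRP2 deficiency causes bleeding, but PMA usually bypasses it.

Tell the clinical team now, because LAD-III carries serious bleeding and infection risks and may need transplantation. Ask for platelet aggregometry and PAC-1 binding, where a Glanzmann-like defect with normal integrin expression would support the diagnosis.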